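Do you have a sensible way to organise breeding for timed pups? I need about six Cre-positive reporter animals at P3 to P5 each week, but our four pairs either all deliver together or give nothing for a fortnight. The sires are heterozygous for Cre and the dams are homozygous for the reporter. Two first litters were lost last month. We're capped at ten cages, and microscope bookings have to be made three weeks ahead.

I'd switch to weekly timed matings, keeping the males separate. Half the pups will be Cre-positive, so you need about two litters a week, which means aiming for three plugged females.

Use three cages for single studs, three for grouped females awaiting mating, and four for weekly cohorts of pregnant or nursing dams, as housing limits allow. About 18 females should sustain this. Give them soiled male bedding on Friday, add two to each stud on Monday evening, and check plugs early each morning until Thursday.

Birth comes about 19 days after the plug, so P3 to P5 falls 22 to 24 days after it, just enough notice to book the microscope. A Wednesday plug gives P3 on Thursday three weeks later. Weigh females at plugging and ten days on: a gain over 2 g usually means pregnancy, so you can release doubtful slots early.

First litters are often lost, so reuse proven dams, house first-timers with an experienced female due at the same time, provide nesting material and avoid cage changes around birth.

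If plug checks are impractical, pair for two nights and book two adjacent days. Homozygous Cre sires would halve the litters needed, provided your line is healthy and fertile that way.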